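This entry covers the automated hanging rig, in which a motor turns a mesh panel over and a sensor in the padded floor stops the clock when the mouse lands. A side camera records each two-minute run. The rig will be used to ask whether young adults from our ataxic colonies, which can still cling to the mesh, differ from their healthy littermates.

1. Keep the video, because the sensor can miss impairment. On ordinary inverted grids, 16-week-old woozy mice hang about as long as controls but pause more.
2. Score immobility and hindlimb releases (hindpaws off, forepaws holding) blind, so expectations cannot sway the counts.
3. Never log releases as errors. Those healthy controls release roughly twenty times as often and would rank worse.
4. Check each colony against beam-walking missteps, because other models may differ.
5. Report both scores beside latency, provisionally reading more releases as better function and more immobility as worse.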